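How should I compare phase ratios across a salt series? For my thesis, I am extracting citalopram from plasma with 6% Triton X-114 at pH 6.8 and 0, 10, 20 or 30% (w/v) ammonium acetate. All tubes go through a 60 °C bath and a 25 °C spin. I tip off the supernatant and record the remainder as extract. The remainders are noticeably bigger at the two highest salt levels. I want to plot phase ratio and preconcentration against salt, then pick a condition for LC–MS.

Before plotting, find out what those bigger remainders contain. With 0 or 10% salt, expect the surfactant at the bottom, where tipping works well. With 20 or 30%, it can rest on a second aqueous layer, probably in part because salt makes the water denser. Tipping leaves that layer behind, so your graph could compare extract alone at one end with extract plus salt solution at the other.

Make a new plasma pilot at each concentration. After spinning, count the layers and identify the surfactant by its viscosity. Pour the upper aqueous layer into another tube and measure it. Wherever there were three layers, slide a microsyringe down to the floor of the tube, gently pull out the lower aqueous liquid, and measure that too. Spin again and remove any water that separates. Now measure the surfactant, and add ethanol afterwards.

For each tube, the phase ratio is the surfactant volume divided by the sum of the upper and lower aqueous volumes. Theoretical preconcentration is the sample volume divided by the surfactant volume. Specify whether you mean plasma or total mixture, and account for the later dilution.

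A lower layer equal in size to the extract would have halved your apparent preconcentration and more than doubled your phase ratio. You cannot repair the old values with a standard correction, because the lower volume has to be measured.

To choose a condition, determine recovery from spikes added before and after extraction, test the removed layers for lost citalopram, and check matrix effects separately. Prefer adequate recovery with only two layers. Start at 10% salt, and for this basic drug try a pH near 10 before adding more.

The point between 10% and 20% at which the third layer appears is not established. Look at a pilot whenever you alter salt, surfactant, matrix, pH or temperature.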